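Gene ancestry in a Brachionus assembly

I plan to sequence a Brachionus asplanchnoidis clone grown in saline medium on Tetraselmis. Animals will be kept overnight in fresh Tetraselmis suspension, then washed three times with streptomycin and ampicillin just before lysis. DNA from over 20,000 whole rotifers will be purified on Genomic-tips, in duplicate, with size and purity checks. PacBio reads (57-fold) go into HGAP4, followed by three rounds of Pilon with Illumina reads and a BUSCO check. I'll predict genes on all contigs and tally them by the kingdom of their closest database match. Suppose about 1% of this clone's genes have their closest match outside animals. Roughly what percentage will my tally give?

Let's follow what actually reaches the lysis tube. The overnight Tetraselmis suspension feeds the animals, so they arrive with full guts, and unless it is axenic it supplies bacteria too. The washes remove loose cells but leave gut contents and attached bacteria. Brief exposure to streptomycin and ampicillin doesn't destroy DNA, even in cells it kills. Genomic-tips then purify all of this DNA together, and duplicates, size and purity checks will look fine.

Is there enough foreign DNA to assemble? A rotifer has roughly a thousand nuclei, so about two thousand genome copies give us our 57-fold coverage. Tens to a few hundred algal cells per gut would give only a few-fold coverage of the algal nucleus, so we expect fragments at most, although the multicopy chloroplast could assemble well. Bacteria matter more. Fed rotifers plausibly carry thousands each, and a species present at just a thousand cells per animal would reach roughly 30-fold coverage. HGAP4 will assemble it and Pilon will polish it, while BUSCO will still find the expected animal genes.

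Now we count. If we take roughly 20,000 rotifer genes, 1% is 200, so only another 200 foreign genes would double our answer. One bacterial genome brings about 3,000 to 4,000. Even if a eukaryotic gene predictor calls only half, we reach about 8 to 10%, and a few such genomes take us past 20%.

So we should expect well above 1%, on the order of 10% and plausibly 5 to 30%, depending on the bacterial load. The excess would be contamination that resembles horizontal transfer. We should starve the animals in sterile saline medium with antibiotics, changing it to clear voided material, and then screen contigs by coverage, GC content and taxonomy. We should count a foreign-looking gene only when long reads link it to clear rotifer sequence.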